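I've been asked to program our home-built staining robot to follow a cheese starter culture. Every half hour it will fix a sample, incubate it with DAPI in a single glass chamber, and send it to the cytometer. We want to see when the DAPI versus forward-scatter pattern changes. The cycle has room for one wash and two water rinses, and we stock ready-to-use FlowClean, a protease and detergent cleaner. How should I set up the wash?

Whatever I wash with goes into the very vessel where the next sample will sit. Rinsing seldom removes every droplet, and something made to break down biological deposits can go on to attack a specimen, especially when given an incubation to do it in.

Here that would be protease and detergent working on my starter cells while they stain. I could end up reporting a change in strain balance that the robot had produced. On an OC-300 sampler with two rinses, both neat and 10% FlowClean can distort DAPI fingerprints, probably through such residue, and neat cleaner removes cells little better than water. For our chamber and organisms this is only a suspicion, so I need to test it.

I'll start with what works on that instrument, 1% FlowClean, made from 5 mL plus 495 mL of ultrapure water. It will go through everything the sample touches, followed by both rinses. Then I'll alternate culture and water blanks for about ten pairs, expressing each blank's cell concentration as a percentage of the preceding sample's. Roughly 1–4% would be reasonable, whereas 0.1% is too much to hope for. I'll also compare patterns with hand-stained and water-washed runs, and keep the 1% wash if they agree within replicate variation.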